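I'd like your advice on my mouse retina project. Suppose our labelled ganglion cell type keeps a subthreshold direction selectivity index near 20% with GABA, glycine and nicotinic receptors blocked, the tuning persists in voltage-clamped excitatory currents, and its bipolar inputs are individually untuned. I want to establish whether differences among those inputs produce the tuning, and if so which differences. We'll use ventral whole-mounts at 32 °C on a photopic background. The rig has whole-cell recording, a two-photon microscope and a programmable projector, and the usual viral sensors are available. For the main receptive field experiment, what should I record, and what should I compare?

Tuning that persists in excitatory current, from inputs that are individually untuned, suggests that their signals coincide better in one direction. The natural experiment is to flash bars across the field and look for a gradient from slow to fast responses. Whether that suffices depends on what sets each input's timing during motion.

Kinetics is only one candidate. A bipolar cell with a wide centre starts responding earlier to an approaching edge than one with a narrow centre, even if their flash responses are identical. Surround strength and release threshold also shift timing, and your blockers leave horizontal cell feedback largely available. Somatic current merges these properties across overlapping inputs, so a flat latency map would not exclude input differences. You need their individual receptive fields in both space and time.

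Glutamate imaging provides those, although the sensor can saturate, smooth fast release and overrepresent bright sites. A fast, moderate-affinity variant at intermediate contrast should preserve the relevant timing, with current recordings as the reference for the sum. Poor dendritic clamp is a lesser concern, because you can test directly whether release alone predicts the tuning. Ventral cones favour ultraviolet, but your existing light responses suggest that stimulus drive is adequate.

I would express iGluSnFR in the labelled type and image sites across its dendrites under the same blockade, recording excitatory currents from that cell. Present fine bar noise along the preferred axis, then moving bars in both directions at several speeds. Compare centre width, surround strength, latency, transience and amplitude against dendritic position. Sum the fitted inputs to predict the motion responses, then equalise one property at a time in the model and see which removes the tuning. Score peak current and waveform, since linear summation of untuned inputs gives equal total charge in both directions.

I am fairly confident this will separate spatial from kinetic explanations, and I would not assume beforehand that kinetics wins.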